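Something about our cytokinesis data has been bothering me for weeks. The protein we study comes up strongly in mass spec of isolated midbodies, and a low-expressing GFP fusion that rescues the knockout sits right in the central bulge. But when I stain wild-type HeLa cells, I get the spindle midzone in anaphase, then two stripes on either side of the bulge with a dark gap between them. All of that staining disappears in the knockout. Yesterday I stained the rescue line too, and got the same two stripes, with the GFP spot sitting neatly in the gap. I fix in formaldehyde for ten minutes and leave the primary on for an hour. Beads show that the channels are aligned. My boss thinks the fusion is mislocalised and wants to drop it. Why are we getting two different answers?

Your antibody most likely can't reach its epitope in the densely packed bulge, a familiar midbody artefact. The rescue line shows this, since the antibody detects the fusion in the stripes but misses it in the bulge. With the rescue and mass spec, that's good reason to keep the fusion. The knockout proves specificity, but not that you detect every pool, so the wild-type gap isn't evidence of absence.

1. Stain the rescue line with anti-GFP. The same gap would confirm poor access, while a filled centre suggests masking of your particular epitope.
2. Try methanol at −20°C for ten minutes, or 0.1% Triton for 30 to 60 seconds before fixation, with overnight primary. Include the rescue line to check whether your own antibody now stains the GFP spot. Central staining in wild type but not knockout would settle it.
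3. If the gap persists, try heat retrieval or another epitope, then tag the endogenous gene and image live.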